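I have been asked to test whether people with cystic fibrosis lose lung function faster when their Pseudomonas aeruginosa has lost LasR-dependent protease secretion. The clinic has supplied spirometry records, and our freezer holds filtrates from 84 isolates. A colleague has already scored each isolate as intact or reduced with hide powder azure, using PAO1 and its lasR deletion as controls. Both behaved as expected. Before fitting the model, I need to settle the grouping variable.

The usual approach would be to accept the hide scores as total protease, but a clinical lasR mutant can digest hide normally after losing most of its activity against casein and elastin. The PAO1 controls cannot exclude this, because hide can work in one background and fail in another. Deficient isolates could be sitting in my intact group and blurring any difference in lung function. I will rebuild the groups from casein and elastin.

1. I will grow replicates identically for 24 hours, dilute the filtrates with medium to a common harvest OD600 equivalent, and thaw aliquots only once.
2. My controls will be sterile medium, filtrate heated at 95°C for 10 minutes, and parent and lasR mutant pairs that include clinical backgrounds.
3. For casein, I will put 30 µL on a 6 mm disk on skim milk agar, incubate for 16 hours at 37°C, and record the clearing diameter minus 6 mm.
4. For elastin, I will shake 100 µL with 10 mg of Elastin-Congo Red and 900 µL of 100 mM Tris, 1 mM CaCl₂, pH 7.5, at 37°C for 6–18 hours. I will then centrifuge and read the blank-corrected A495.
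5. Wild-type dilutions will give me the usable range and relative activity in both assays, since zone size is not proportional to enzyme concentration.
6. Blind to genotype and spirometry, I will set each threshold between proficient and deficient controls, allowing for scatter.

Two retained activities will mean intact, and two low ones will mean reduced, whatever the hide score says. I will repeat borderline or split results and report lasting splits by substrate. Where genotype disagrees, I will check for metallic sheen and low 3-oxo-C12-homoserine lactone, keeping confirmed disagreements.

The evidence is too thin to predict how many labels will change, so I will tabulate old against new before modelling.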